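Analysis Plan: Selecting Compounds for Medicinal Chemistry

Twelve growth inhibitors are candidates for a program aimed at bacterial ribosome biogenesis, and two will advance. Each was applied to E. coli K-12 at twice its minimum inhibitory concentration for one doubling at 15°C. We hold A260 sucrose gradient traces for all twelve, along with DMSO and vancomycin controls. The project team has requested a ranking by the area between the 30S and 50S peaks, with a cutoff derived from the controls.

The controls will not be pooled, and DMSO alone will define baseline. Vancomycin under this regimen can put a roughly 40S particle inside the scoring window, possibly through lysis. Treating it as a blank would distort the cutoff, and ranking by area could promote compounds that merely damage cells. Support for this effect is narrow, so we will inspect our own vancomycin trace first.

Existing scores will be provisional. Advancement will depend on three gates.

1. The signal must arise early. We will add [14C]-uridine at dosing and sample near 1%, 15% and 100% of a doubling, with both controls and tetracycline. We will score only times preceding any turbidity loss, RNA release or vancomycin peak.

2. The material must resemble a precursor, with an immature/total rRNA ratio above that of corresponding DMSO fractions and assembly factors detectable by mass spectrometry.

3. Its label must reach mature particles after drug removal and addition of 1000-fold excess unlabeled uridine, allowing for residual incorporation in DMSO cultures.

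Passing compounds that spare translation will be ranked by their early share of counts in the window, minus the DMSO share.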